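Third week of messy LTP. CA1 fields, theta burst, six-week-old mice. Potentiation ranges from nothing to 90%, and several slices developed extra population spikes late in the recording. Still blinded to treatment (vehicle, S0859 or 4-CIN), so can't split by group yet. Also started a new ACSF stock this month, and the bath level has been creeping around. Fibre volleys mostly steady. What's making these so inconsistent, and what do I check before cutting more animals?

My first suspect is the bath level, which changes field amplitude, effective stimulation and oxygenation, followed by the new ACSF. Late population spikes with steady volleys suggest weakening inhibition or rising excitability, although some spiking is normal after strong LTP.

Fix the suction and hold flow at 2 to 3 mL/min and temperature at 30 to 32 °C. Remake the ACSF independently, checking potassium and divalents especially, and confirm pH 7.3 to 7.4 when gassed and about 300 mOsm.

Treatment could also explain the spread. Both 4-CIN and S0859 can inhibit lactate transport and disturb pH. At 50 µM, S0859 can also block GABA-A currents in cultured neurons, which in slices could add spikes and ease LTP induction. Stay blinded, but ask a colleague with the key whether the late spikes cluster by group, after writing down your exclusion criteria. Meanwhile, plot potentiation against date, ACSF batch and baseline drift, and reanalyse using the initial slope, which spikes contaminate less.

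Then use one animal for untreated slices, comparing current and remade ACSF. Stimulate at 30 to 40% of maximum, require 20 minutes of baseline within 5%, and include an untetanised pathway. Drift in that pathway implicates the rig or slice health, while trouble in only one solution implicates the stock.

Resume once controls give roughly 30 to 60% potentiation. If the spikes track a drug, test it on isolated IPSCs. Before attributing any S0859 effect to transport, test your dose on 30 µM isoguvacine puffs in TTX, since the 4-CIN group doesn't control for GABA-A block. If conductance falls, see whether a matched gabazine block reproduces the LTP change.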